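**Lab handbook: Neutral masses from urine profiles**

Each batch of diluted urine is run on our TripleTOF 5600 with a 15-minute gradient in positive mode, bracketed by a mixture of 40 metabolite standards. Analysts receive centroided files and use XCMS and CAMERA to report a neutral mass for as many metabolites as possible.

1. Note the standards' co-eluting adducts and fragments in the raw spectra, because CAMERA requires at least two related ions per compound.
2. Begin centWave with `prefilter = c(0, 0)`. The default `c(3, 100)` can erase most weak companions while leaving reassuring [M+H]+ peaks.
3. Use `groupFWHM` and keep any `groupCorr` cutoff lenient, since true partners can differ in shape.
4. Accept stricter settings only if the noted ions and correct masses survive. Include the default in this check, because evidence is limited and intensity scales differ.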